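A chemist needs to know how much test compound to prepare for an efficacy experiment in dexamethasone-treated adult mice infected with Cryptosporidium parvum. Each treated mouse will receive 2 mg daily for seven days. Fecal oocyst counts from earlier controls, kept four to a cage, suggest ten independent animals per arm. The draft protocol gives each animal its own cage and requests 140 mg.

Control counts reflect the housing in which they arose. Alone, perhaps six mice in ten will shed, against at least nine in fours, and output may fall severalfold to tens of times. The draft's calculation therefore assumes an infection its controls may never develop.

To preserve that baseline, keep marked mice in fours, separating them only for about ten minutes to collect pellets. Randomize whole cages.

Now let each mouse's log(mean count + 1), nonshedders included, have variance σ² and within-cage correlation ρ. A cage total contains four variances and twelve covariances, so its mean has variance (4σ² + 12ρσ²)/16 = σ²(1 + 3ρ)/4. The required number of mice thus grows by 1 + 3ρ.

Assuming ρ = 0.2, ten becomes sixteen per arm. The compound needed is 16 × 7 × 2 = 224 mg, plus handling losses. At ρ = 0.4, rounding up to six cages gives 336 mg.

The housing effect's size is poorly established, so confirm shedding and variance in a group-housed pilot before ordering.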